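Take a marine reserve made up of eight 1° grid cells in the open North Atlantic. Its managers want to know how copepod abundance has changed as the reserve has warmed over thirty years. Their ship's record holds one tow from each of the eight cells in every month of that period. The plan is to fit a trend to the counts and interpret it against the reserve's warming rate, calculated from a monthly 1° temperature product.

Each tow selects one cell-month from the temperature grid. After adjustment for month and latitude, the year slope for any such selection can be written as:

sampled slope = regional slope + difference due to selection

Merchant ships select only some cell-months, and in the open North Atlantic that difference can cancel the whole warming signal. Here the tows cover every cell in every month equally. The sampled and regional temperatures are therefore the same numbers, so the difference is exactly zero. Fit the copepod trend and interpret it against the reserve's warming rate as planned.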